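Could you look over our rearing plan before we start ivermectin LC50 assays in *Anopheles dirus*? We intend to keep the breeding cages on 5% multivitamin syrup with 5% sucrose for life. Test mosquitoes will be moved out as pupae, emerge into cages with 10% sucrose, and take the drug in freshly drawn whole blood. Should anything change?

Nothing needs to change. Syrup raises the *An. dirus* LC50, by around 70%, when the adults being tested stay on it until their pre-feed fast. Yours leave the breeding stock as pupae and never drink it. The meal would be a concern if it were plasma, which near the LC50 kills fewer of this species than blood at the same ivermectin concentration, and more *An. minimus*. You are already using fresh whole blood. Keep the breeders on their syrup and run the assays as you describe.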